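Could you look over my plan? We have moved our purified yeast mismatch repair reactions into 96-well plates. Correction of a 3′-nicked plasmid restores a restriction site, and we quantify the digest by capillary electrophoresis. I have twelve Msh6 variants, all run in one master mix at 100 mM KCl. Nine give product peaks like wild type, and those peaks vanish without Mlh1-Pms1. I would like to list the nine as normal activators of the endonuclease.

Most people would repeat the plate and accept the nine. However, 100 mM KCl can completely conceal weak activation, even when the product requires Mlh1-Pms1. Lay out variants and wild type at both 100 and 140 mM total KCl, counting salt from protein stocks. Measure nicking at those same totals on denaturing gels, leaving out Exo1, RPA and polymerase. Divide each variant's background-subtracted signal by wild type's, and flag ratios that drop with salt. Support for 140 mM is limited, so step down if wild type suffers, and confirm passing variants in cells.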